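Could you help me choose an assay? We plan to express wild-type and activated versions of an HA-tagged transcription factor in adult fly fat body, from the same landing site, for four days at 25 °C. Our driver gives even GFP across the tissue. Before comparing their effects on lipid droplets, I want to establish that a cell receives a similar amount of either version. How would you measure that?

Your claim is about individual cells, so be wary of any assay that adds them up. Unaffected members of a pool make a concentrated change look slight and evenly shared. For instance, kidney cells lacking Rac1 overactivate the contraction regulator RhoA shortly before dividing, but an extract can look normal because most cells are at other stages.

In your flies, the diluting cells would be any that fail to build up the tagged protein. One version could be present everywhere, and the other at four times that level in a quarter of the cells. Their bands would match, and you might credit the activating mutation with an effect of dose.

I can't say that yours will do this, but an even GFP pattern can coexist with minority accumulation of another protein. Stain for HA in both lines, alongside uninduced controls of the same age. Pick cells by a separate nuclear stain, subtract background, and keep the brightest below saturation. Using a threshold from the controls, record each animal's positive fraction and the intensity of its positive cells. Accept matching bands as matching per-cell doses only if those distributions agree too.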